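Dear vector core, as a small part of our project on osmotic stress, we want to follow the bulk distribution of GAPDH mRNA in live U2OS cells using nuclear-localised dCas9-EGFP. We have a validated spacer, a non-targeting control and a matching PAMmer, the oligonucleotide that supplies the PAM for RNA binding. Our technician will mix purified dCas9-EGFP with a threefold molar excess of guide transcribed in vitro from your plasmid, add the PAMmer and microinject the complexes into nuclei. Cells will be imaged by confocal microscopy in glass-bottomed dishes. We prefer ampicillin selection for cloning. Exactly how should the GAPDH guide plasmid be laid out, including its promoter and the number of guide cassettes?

The first thing to settle is where the guide gets made, because that determines the promoter. Many guide plasmids carry U6, which is read by RNA polymerase III inside mammalian cells. Your plasmid never enters a cell being imaged. It is a template in a tube, so it needs a promoter for a phage polymerase, and T7 is the standard choice. T7 starts best on guanines, and adding one or two ahead of a validated spacer is usually well tolerated.

Next comes the number of cassettes. Seeing a single RNA molecule generally takes many fluorophores, which might suggest tiling several guides along the transcript. However, you want the bulk distribution of a very abundant message, so one binding site per transcript is a reasonable design. Extra spacers would each need their own validation and PAMmer, while repeating the same cassette adds nothing that a longer transcription reaction would not supply.

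The end of the guide also needs defining. The short run of thymidines that stops polymerase III will not reliably stop T7, so we cut the template and let the enzyme run off. BsaI suits this because it cuts outside its recognition sequence, and can leave a 5′ overhang right at the scaffold's end.

Could the delivery undermine this design? The threefold guide excess helps load the protein, and spare guide is not fluorescent. Unbound dCas9-EGFP should stay mostly nuclear, which is what makes export with the mRNA visible. Osmotic stress can itself alter nuclear transport, but your non-targeting control covers that. Ampicillin selection has no bearing on the RNA.

Use a high-copy, ampicillin-resistant pUC plasmid with one guide cassette. In order, place the T7 promoter (TAATACGACTCACTATA), GG as the transcription start, your GAPDH spacer, the sgRNA scaffold used in its validation, and a unique inward-cutting BsaI site for run-off linearisation at the scaffold's end. Build the non-targeting control identically on its own plasmid. I am confident this routine layout suits your experiment.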